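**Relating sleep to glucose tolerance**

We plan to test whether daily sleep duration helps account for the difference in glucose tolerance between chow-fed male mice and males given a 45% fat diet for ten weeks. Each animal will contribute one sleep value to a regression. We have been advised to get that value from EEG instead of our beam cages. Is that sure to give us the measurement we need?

Yes, EEG/EMG measures sleep correctly in both groups, although it does not guarantee a particular difference in your cohort. Beam scoring fails to recover the one to two extra hours that EEG shows obese males sleep daily, so using it could lead you to dismiss sleep wrongly.

1. **Record EEG/EMG from every mouse in the regression.** This matters most, because these signals separate sleep from quiet waking whatever causes the beam mismatch. Moving the beam cutoff from 40 seconds to 20, 30 or 50 does not repair it.
2. **House both diet groups alike.** Otherwise, an effect of caging could pass for an effect of diet.
3. **Track body weight.** The analysis needs obese animals, and informal experience is that tethered mice gain poorly in sparse beam cages.
4. **Treat beam counts as locomotion.** They remain useful for that purpose. After a week of single housing, collect three days in 10-second bins.
5. **Fit the model using EEG minutes per day as the sleep variable.** Include diet group, and enter daily beam counts separately as activity.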